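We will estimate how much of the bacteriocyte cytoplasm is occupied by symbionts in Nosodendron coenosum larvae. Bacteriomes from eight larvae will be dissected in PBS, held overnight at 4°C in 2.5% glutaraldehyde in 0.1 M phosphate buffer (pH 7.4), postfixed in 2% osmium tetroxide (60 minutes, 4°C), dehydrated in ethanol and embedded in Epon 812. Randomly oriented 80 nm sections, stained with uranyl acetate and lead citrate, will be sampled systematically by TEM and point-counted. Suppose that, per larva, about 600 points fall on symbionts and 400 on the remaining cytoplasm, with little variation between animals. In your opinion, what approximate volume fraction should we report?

Point counting on randomly oriented, systematically sampled sections estimates volume fraction directly, whatever the shape of the symbionts. Here the calculation is 600 divided by 1,000 total cytoplasmic points, or 0.60. What remains to be considered is whether preparation or imaging could shift that ratio appreciably.

One possibility is differential shrinkage. Fixation, dehydration and embedding change tissue dimensions, and bacteria need not respond exactly as host cytoplasm does. Uniform shrinkage cancels from the ratio, so only the difference matters. If the symbionts lost 10% more of their volume than the surrounding cytoplasm did, a true fraction of about 0.625 would be measured as 0.60. Moving the estimate by ten percentage points would require a relative volume change of roughly a third or more. That is unlikely with buffered glutaraldehyde, osmium and epoxy embedding, and would probably be visible as retraction spaces or distorted membranes.

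Section thickness is another consideration, because dense objects projected through a slice appear to occupy slightly more area than they would in a true plane. This matters when the objects are not much larger than the section is thick. Bacteriocyte symbionts are typically a micrometre or more across, against a thickness of 80 nm, so the overestimate should be a few percentage points at most, and less for larger cells. Neither effect is likely to alter the approximate result.

The value to report is therefore about 0.60, meaning that symbionts occupy roughly 60% of the bacteriocyte cytoplasmic volume. It should be given as the mean of the eight larval estimates with their between-animal variation, stating that it refers to fixed, embedded tissue and that the reference space is cytoplasm including symbionts and excluding nuclei.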